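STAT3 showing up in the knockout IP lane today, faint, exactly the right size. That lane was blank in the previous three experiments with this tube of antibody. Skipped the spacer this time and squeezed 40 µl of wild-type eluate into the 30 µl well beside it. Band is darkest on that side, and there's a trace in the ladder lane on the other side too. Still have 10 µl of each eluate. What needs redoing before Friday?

Only the gel needs redoing. This is almost certainly spillover from putting 40 µl into a 30 µl well. The band is darkest beside the wild-type lane, and the trace in the ladder shows that sample escaped in both directions. With three clean experiments behind you, there is no reason to suspect the antibody or the knockout.

Rerun the saved eluates, loading equal volumes with an empty lane or two between them. Warm and spin the tubes first to recover everything, load the knockout before the wild type with a fresh tip, and put 1× sample buffer in the spacers so the lanes run straight. I would use the full 10 µl of each, in narrow wells if you have them.

You will have a quarter of today's wild-type load, so take a longer exposure as well, until that band is at least as strong as it was today. A blank knockout lane at that exposure settles it, and that is the blot to show on Friday.

If a band persists evenly across the isolated knockout lane, the eluate itself probably picked up some wild-type material, and only then would I repeat the IP with fresh knockout lysate and an input lane. Running the gel today with the primary overnight gives you the most time for that.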